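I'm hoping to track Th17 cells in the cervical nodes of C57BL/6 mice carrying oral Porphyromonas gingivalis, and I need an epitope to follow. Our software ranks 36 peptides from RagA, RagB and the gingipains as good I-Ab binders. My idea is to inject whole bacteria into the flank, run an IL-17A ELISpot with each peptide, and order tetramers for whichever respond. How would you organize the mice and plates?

I would change what goes into the flank and immunize with your peptides. Injecting P. gingivalis subcutaneously and recalling with peptide can miss an epitope that T cells do recognize during oral colonization, which is exactly what you are looking for. That finding comes from a single gingipain epitope, and there was no control for how well the priming worked. Whether the cause is feeble priming or a response scattered over many targets is unsettled, but peptide immunization gets around both.

1. Make four pools of nine. Give each group one pool subcutaneously, using 100 µg of every peptide and 25 µg LPS in incomplete Freund's adjuvant. A fifth group gets only the adjuvant.
2. Twelve days later, take spleens and draining nodes and isolate CD4 cells. Each 200 µl well needs 5 × 10^5 of these and 3 × 10^5 naive splenocytes irradiated with 2000 rads.
3. For each pool, set up its three subpools of three peptides, at 25 µg/ml per peptide. Add separate wells for killed bacteria at 1 × 10^8 CFU equivalents, medium, and ConA at 2.5 µg/ml. Run the control mice against all of these.
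4. After 46 hours, develop for IFN-γ as well as IL-17A.
5. When a group answers both a subpool and the bacteria, prime fresh mice with that subpool. Test its members individually, again beside bacteria.

Don't rank by peptide spots alone. Cells can respond vigorously to a synthetic peptide, which needs no processing, while ignoring the organism it came from.

Order tetramers for the peptides that pass both recalls. Passing does not assure a usable reagent, so finish with enrichment at 25 nM in orally colonized and sham mice. A working tetramer will recover more cells from the colonized animals, and that is the one to take into your Th17 study.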